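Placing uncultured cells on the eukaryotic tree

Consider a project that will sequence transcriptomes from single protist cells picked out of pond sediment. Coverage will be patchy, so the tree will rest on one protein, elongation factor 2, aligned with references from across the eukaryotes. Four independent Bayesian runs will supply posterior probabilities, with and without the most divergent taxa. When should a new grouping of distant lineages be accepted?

Such sequences descend from one ancestral protein, accumulating changes at unequal rates. In deep eukaryotic RPB1 trees, some of the least changed can form an unexpected, strongly supported clade that persists without the long branches. The cause is unsettled. Allow for the same behaviour in elongation factor 2, where trusting posteriors could mean mistaking similar rates for kinship.

Search other genes, in which the members are not unusually slow, for the same grouping, and look for shared derived indels outside this protein. Accept a corroborated group, and otherwise report it as unresolved by this gene.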